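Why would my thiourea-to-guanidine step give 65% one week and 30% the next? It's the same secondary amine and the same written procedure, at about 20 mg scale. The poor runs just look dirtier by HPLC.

My best bet is variable moisture or tired activator. At 20 mg scale, a milligram of water can be a full equivalent, and it turns the activated thiourea into urea.

Run LCMS on a bad crude beside a good one, and look for these, likeliest first:

- A peak 16 Da below the thiourea is the urea, pointing to water. Use fresh dry solvent and base, dry both partners under vacuum overnight, and let cold bottles warm before opening.
- Leftover thiourea suggests degraded or undercharged activator. Open a fresh bottle, particularly if it's EDC, and dispense from a fresh stock solution where solubility allows.
- Leftover amine with the thiourea consumed can mean the amine carries varying amounts of acid, such as TFA from a deprotection. Free-base one batch and check it by NMR.
- Several new peaks suggest decomposed thiourea or an intermediate left waiting too long. Recheck the thiourea's purity and fix the addition time and temperature. If it carries Fmoc, a loss of 222 Da means your amine or base is deprotecting it.

Next, run two 5 mg reactions side by side from the same substrates, one with your usual reagents and one with everything fresh and dry. If both are poor, repurify the substrates. If both crudes look good but recovery is low, check the aqueous washes and silica, which readily retain guanidines.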